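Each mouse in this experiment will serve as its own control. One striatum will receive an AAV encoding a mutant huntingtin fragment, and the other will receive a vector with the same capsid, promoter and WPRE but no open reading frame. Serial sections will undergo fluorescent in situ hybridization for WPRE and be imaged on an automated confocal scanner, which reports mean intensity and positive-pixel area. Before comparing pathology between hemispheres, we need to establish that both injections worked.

Delivery will be judged from anatomical extent and vector DNA. Both default scanner outputs favor the coding side, because coding RNA fills cells while non-coding RNA tends to remain in small spots, probably owing to nuclear retention or faster breakdown.

1. **Match the doses.** We will titer both stocks by droplet digital PCR, since qPCR values can differ from it about twofold.

2. **Record the prediction.** We expect a dimmer, punctate control hemisphere at equal delivery, even if neurons are lost on the huntingtin side. We will not require equal brightness, divide pathology scores by fluorescence, or exclude mice with a shared intensity cutoff.

3. **Calibrate detection.** Pilot sections and uninjected brain will be used to find a threshold that retains isolated spots. Settings chosen on bright, filled cells could erase the control signal.

4. **Measure coverage.** On each section, we will draw a boundary around the territory containing labeled cells. For each hemisphere, coverage equals the summed territory area within the striatum divided by the summed striatal area. Positive-pixel area will not be substituted, because it depends on cell filling.

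5. **Document the pattern.** High-magnification images with DAPI will be scored as punctate or cell-filling. Intensity will serve as a delivery check only among hemispheres given the same construct.

6. **Quantify genomes.** We will measure vector DNA in each striatum of separate mice collected before degeneration starts.

7. **Interpret the maps.** Dim spots across the striatum will be accepted, whereas missing or off-target labeling will prompt a review of the surgery and assay. Any higher control dose should label a wider territory. We will not increase the dose to balance fluorescence, because that can provoke gliosis.

The prediction has a slim evidence base and gives only a direction. The threshold, coverage and DNA steps are reasoned precautions that have not been validated, so the pilot will check how they perform with our constructs.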